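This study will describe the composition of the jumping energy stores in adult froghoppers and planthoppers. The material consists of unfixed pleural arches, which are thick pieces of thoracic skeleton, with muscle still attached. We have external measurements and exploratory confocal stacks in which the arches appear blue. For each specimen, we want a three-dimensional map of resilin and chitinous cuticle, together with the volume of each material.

Resilin will be identified by Acridine Orange staining. Blue confocal autofluorescence cannot adequately define it here, because chitinous cuticle also emits blue at 405 nm. That wavelength probably excites resilin poorly, since its optimum is near 320 nm. Blue voxel counts would tend to run high, although the size of the error is unknown.

1. We will remove muscle with hyaluronidase and trypsin at 0.5 mg/ml for five hours at 37°C, sonicating near the end. Proteinase K and collagenase are excluded because they digest resilin.
2. We will take reference photographs under wide-field ultraviolet, with 352–402 nm excitation and 414–477 nm emission.
3. Arches will be stained overnight in PBS containing 0.01 mg/ml Acridine Orange and 1% Triton X-100. One will remain unstained. Calcofluor White will be omitted because its emission overlaps resilin autofluorescence.
4. After confirming dye retention on one specimen, we will dehydrate the rest in ethanol and mount them in methyl salicylate.
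5. Stained resilin will be excited at 488 nm and detected at 520–580 nm. Cuticle will be excited at 405 nm and detected at 410–465 nm. The unstained arch will guide the detector offset needed to suppress the much weaker cuticle signal in the dye channel.
6. Stacks will use 2 µm steps with a 10×/0.45 air objective. We will multiply this spacing by about 1.54, since volumes would otherwise be about a third too small.
7. Dye-positive voxels will be assigned to resilin, and the remaining blue voxels to cuticle. Volume will equal voxel count × pixel area × corrected spacing, reported across a range of thresholds.

The dye is not chemically specific, and its support rests on visual agreement with established markers. We will therefore check every map against its reference photograph. To inspect buried layers, we will embed spare arches in 8% agarose, cut 300 µm vibratome sections at the slowest advance, and mount them in 50% glycerol with 50 mM Tris, pH 8.4.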